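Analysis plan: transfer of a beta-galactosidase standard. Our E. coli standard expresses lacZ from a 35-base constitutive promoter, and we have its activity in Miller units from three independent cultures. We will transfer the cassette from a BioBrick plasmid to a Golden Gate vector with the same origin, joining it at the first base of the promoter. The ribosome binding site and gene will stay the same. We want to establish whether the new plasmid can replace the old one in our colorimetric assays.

We will measure both plasmids side by side before assuming equivalence. RNA polymerase contacts DNA upstream of the -35 box, so replacing even a four-base scar there can shift expression tenfold or more. If activity misses our tolerance, we will restore the original junction. Failing that, we will insert 36 random bases between scar and promoter in the worst-performing context, assay about two 96-well plates of clones, and retest and sequence those matching the original activity. We will not substitute an untested spacer, because designed neutral sequences give unpredictable expression.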